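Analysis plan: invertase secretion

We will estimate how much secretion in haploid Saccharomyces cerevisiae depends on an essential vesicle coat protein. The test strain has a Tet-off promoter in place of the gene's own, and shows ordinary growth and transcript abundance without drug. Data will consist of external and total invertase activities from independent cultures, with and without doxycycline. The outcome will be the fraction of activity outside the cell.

We will first compare the secreted fraction in untreated test cells with that in the wild-type parent. Any deficit at this stage would be omitted from a simple drug comparison, making the protein seem less important. Such deficits occur despite normal growth and transcript for ARF2 in diploid Candida albicans. They are not established for other genes or haploids, so we will check directly.

Every run will also include the test strain carrying an integrated copy of the gene with its native promoter and terminator. All three strains will be assayed with and without doxycycline, at a dose confirmed to reduce the transcript with little loss of growth. Drug-free heat and cell wall stress plates will supplement the enzyme measurements.

If untreated secretion closely matches the parent's, it will serve as the control. If it differs and the added copy fails to restore it, we will verify the strain and constructs before interpreting it. If the added copy restores it, we will attribute that deficit to the gene and express both untreated and repressed secretion against wild type.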